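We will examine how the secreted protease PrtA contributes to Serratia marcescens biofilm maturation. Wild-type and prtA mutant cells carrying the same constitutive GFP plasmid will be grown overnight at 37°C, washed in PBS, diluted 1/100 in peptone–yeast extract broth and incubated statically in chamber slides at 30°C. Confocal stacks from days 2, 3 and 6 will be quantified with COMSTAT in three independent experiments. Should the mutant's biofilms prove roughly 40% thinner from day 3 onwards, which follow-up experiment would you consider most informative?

Let's picture a cell leaving the 37°C overnight culture. The wash removes previously secreted protease, and the cell resumes growth at 30°C, attaches and becomes buried among its descendants. It has days to make fresh PrtA, so a defect appearing on day 3 fits a role in maturation.

Throughout, it pays to maintain the plasmid and make GFP. Could that mislead us? Both strains pay the same cost, so we would need a large, mutant-specific burden that spares the first two days. Losing a secreted protease gives us little reason to expect that.

As the cell is buried, oxygen falls and new GFP matures more slowly. But existing GFP persists, and dimming should affect the thicker wild-type film at least as much, so it is unlikely to create a 40% deficit in the mutant.

We would therefore take the thinning as real and try rescuing the mutant with purified PrtA, alongside a catalytically inactive version and buffer alone. We would match the concentration in wild-type supernatant, add it from inoculation or from day 2, and repeat the imaging. Rescue by active enzyme alone would tie the defect to extracellular proteolysis and argue against polar or secondary mutations, while rescue from day 2 would place its action in maturation.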